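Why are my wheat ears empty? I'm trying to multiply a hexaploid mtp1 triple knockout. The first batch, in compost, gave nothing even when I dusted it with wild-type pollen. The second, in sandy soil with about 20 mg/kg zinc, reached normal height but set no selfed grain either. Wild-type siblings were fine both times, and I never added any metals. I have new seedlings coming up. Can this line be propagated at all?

Probably, yes. This looks like zinc toxicity. Knockout nodes cannot retain surplus zinc, so ordinary compost ruins both male and female fertility. Your sandy soil still supplies too much, despite the normal height.

Wash the new seedlings' roots completely clean and pot them in 50:50 sand and perlite by volume. Until maturity, apply a full nutrient solution three times a week with ZnSO₄ cut to 0.005 µM, about a hundredth of normal. This has only been shown in one cultivar, so grow wild types alongside and look for pollen that stains black in iodine.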